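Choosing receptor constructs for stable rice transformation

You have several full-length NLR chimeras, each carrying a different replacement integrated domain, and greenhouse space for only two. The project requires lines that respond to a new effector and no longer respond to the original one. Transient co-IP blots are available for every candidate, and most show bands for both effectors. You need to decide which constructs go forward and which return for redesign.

A shortlist based on losing the original band could discard your best receptors and prompt months of needless mutagenesis. That effector can associate with the shared receptor backbone without binding the inserted domain or triggering immunity.

To resolve the ranking, proceed as follows.

1. Make a backbone control by deleting the integrated domain and joining its flanks. In future screens, clone it with the first candidates.
2. Repeat the co-IP with parent, deletion and chimeras against both effectors, balancing their accumulation on input blots.
3. Score cell death with the helper NLR, including controls that omit the effector or helper. Try another helper allele for autoactive candidates.
4. Check binding to the purified replacement domains by calorimetry or analytical gel filtration.

Give activation the most weight, and advance candidates that respond only to the new effector. An original-effector band needs no redesign if it survives deletion and comes with neither domain binding nor cell death. Candidates activated by both effectors do have broadened recognition. Backbone association is documented for very few receptors, so use the deletion lane to establish whether yours shows it.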